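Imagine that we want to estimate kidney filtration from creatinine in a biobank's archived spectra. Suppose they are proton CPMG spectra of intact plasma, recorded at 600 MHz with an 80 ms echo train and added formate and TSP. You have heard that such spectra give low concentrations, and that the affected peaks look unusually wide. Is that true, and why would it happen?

Yes, it is true. Interaction with proteins such as albumin widens metabolite peaks and weakens them, typically costing up to 30%. Underestimate creatinine, and you make the kidneys look better than they are.

The link is T₂. Shorten it, and you get both a broader line and faster decay during the echo train. What shortens it? Most likely, molecules are hopping rapidly on and off the protein.

Now, we can measure width, so we can estimate the loss. Run a well-shimmed, protein-free standard under the archive's conditions, and read full widths at half maximum in hertz. Ask how much wider creatinine is in plasma than in that standard. Take away the amount by which formate is wider, because that represents shimming. Multiply the remainder by 0.567 and add 0.9984. There is your factor. A remainder of 0.30 Hz would turn 70 µM into about 82 µM.

For resolved peaks, expect to land within roughly 10% of the total. So reference to formate, since TSP itself fades with albumin, correct each donor separately, and only then calculate filtration.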